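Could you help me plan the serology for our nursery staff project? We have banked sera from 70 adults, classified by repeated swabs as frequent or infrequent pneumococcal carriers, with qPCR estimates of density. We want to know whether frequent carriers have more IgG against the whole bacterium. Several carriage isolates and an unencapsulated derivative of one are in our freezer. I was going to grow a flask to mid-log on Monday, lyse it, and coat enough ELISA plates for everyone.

Keep the flask, but add a biofilm preparation and measure every serum against both. Carriage exposes people to aggregated and biofilm bacteria, and the resulting antibodies tend to bind broth lysate less strongly. Your current plan could flatten the contrast you are seeking.

First, choose the isolate, since the extra signal depends on good biofilm formation. Apply 0.1% crystal violet to washed, dried 24-hour cultures. Rinse, release the stain with acidified ethanol, read at 595 nm, and pick a strong performer.

Next, grow it both ways. Take the flask at an optical density of 0.3–0.5. For the second preparation, inoculate Todd-Hewitt broth plus 0.5% yeast extract at 1:100 in a 100 mm polystyrene dish. After 24 undisturbed hours at 37°C under 5% CO₂, discard the liquid, wash twice gently with PBS, and lift the attached growth into 1 mL PBS. Centrifuge both harvests.

From there, handle them identically. Lyse to clarity at 37°C in Tris-buffered saline with 1% Triton X-100 and added deoxycholate and SDS. Use BCA and a stained gel to equalize protein. Dilute each to 2 µg/mL in PBS, keep detergent carryover small and equal, and coat at 4°C overnight.

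Then titrate a few sera around 1:1,000 and run the collection at an unsaturated dilution. Adults are rarely naive to pneumococcus, so include IgG-depleted serum and, if available, a known low-reactivity serum as controls on both coatings.

Finally, compare staff groups on each lysate. Give each person's two readings and their background-subtracted biofilm signal divided by their background-subtracted broth signal, flagging denominators near zero. Use your qPCR data to examine exposure, and compare the unencapsulated derivative with its parent to assess capsule.

Human evidence is sparse, and no established factor converts one reading into the other, so your paired measurements must establish the gap. Interpret it cautiously, because the cultures also differ in age and a dish does not reproduce the nose.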